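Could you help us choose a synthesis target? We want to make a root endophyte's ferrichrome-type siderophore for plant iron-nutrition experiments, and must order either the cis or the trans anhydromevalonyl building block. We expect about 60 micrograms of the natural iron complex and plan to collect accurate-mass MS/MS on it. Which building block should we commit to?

Hold the order until you have fragmented the iron-free compound, since the complex is unlikely to reveal its geometry. Strip a portion with 8-hydroxyquinoline and compare its [M+H]⁺ fragments with those of desferrirubin and desferrirhodin under identical high-resolution conditions. Prominent hydroxyornithine loss (130.074 Da, not 130.063) favors trans. Mostly acyl losses (112.052 Da each), with little hydroxyornithine loss, favor cis. Few compounds support this rule, and mixed chains remain possible. If the standards separate and yours clearly matches one, order for that provisional target. Otherwise, accumulate a milligram for NMR before buying.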